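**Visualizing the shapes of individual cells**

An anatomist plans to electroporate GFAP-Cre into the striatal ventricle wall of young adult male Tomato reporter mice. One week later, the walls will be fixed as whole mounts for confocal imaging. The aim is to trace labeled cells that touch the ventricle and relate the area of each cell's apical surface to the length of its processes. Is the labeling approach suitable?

Electroporation suits this purpose. It fails in this tissue when the goal is labeled neurospheres, because the surface cells it marks do not form them. Such experiments require tamoxifen-induced GFAP-CreERT2, which labels GFAP-positive cells throughout the niche.

The anatomist, however, is measuring ventricle-contacting cells in fixed tissue. These are the cells that electroporation reaches, and their ability to form spheres plays no part in the measurement. The right course is to electroporate as planned, fix the walls after one week and trace the red cells from the confocal stacks.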